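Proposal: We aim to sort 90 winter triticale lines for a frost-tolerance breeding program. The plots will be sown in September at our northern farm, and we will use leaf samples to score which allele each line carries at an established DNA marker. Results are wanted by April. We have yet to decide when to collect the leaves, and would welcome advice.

Review: An open sampling date invites caution, because what an organism has lately experienced can follow it into the laboratory. Melanoma cells from an overgrown dish remain poor at forming tumours after injection into mice. Similarly, fluorescence of freeze-thawed triticale leaves predicts survival better after weeks of natural frost than just after hardening. That assay needs late-winter leaves, and is screened by checking that its indicators run opposite to dissipation.

Such carryover requires a readout that depends on physiological state. Yours is an inherited DNA sequence, which is the same before and after frost. Take young, healthy leaves whenever convenient in autumn, extract the DNA and genotype with your usual controls.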